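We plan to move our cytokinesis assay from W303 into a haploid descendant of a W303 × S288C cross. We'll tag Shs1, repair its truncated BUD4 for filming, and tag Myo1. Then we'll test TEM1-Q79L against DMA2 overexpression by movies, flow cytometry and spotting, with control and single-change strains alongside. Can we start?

You're judging a mutation in just one version of a stock, where resident modifiers can pass for the mutation's own effects. The stock-centre ceh-17 worm, for example, sleeps nearly normal amounts until outcrossing uncovers its deficit.

Your candidate modifier is BUD4. In W303, TEM1-Q79L restores septin clearance and proliferation with either allele, but division by cytometry only with the truncation. That is unexplained and may not carry over, but I suspect your repair could hide some rescue.

First make all four genotypes with the truncation too. Run cytometry and spots on all eight, and also film the truncated defect and suppressed strains. Confirm the defect with each allele, then compare clearance, constriction, division and growth separately, watching whether the suppressor brings back the 1C peak in both.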